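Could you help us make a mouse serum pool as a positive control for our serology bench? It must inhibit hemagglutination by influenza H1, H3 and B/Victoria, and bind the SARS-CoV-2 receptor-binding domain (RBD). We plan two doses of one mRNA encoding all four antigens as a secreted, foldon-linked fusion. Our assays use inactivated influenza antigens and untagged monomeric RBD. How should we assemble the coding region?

Antibodies to foldon are a common worry with control sera, but none of your assay antigens contains it.

What needs thought is that four proteins will share a chain, and only one can keep a free beginning. A domain that relies on that end may perform poorly with something attached to it, even when the whole chain is made.

Among your four, the sensitive one is B hemagglutinin (HA). In mice, an antigen ahead of it can reduce inhibition titers against B, and sometimes against adjacent H3, even with flanking foldons and long linkers. It probably needs a correctly processed N-terminus to fold and trimerize, although this is untested and the evidence covers one strain. If you assembled the antigens as you listed them, you might get a pool that serves well for H1 but is too weak to control the B assay.

Put B HA immediately after the signal peptide, follow it with H3 and H1, and finish with the RBD, which raises similar binding IgG from either end. Use whole HA ectodomains. Join the antigens with foldons flanked by glycine-rich linkers, defaulting to a long linker, about 37 residues, after each foldon. Three foldons in a chain are workable.

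Confirm that the full-length protein is secreted, and immunize a comparison group with separately encoded antigens. Before pooling, titer individual sera against all three strains. If fusion has weakened one response, supply that antigen as a second, co-formulated mRNA, keeping B HA at the front of whichever chain carries it.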